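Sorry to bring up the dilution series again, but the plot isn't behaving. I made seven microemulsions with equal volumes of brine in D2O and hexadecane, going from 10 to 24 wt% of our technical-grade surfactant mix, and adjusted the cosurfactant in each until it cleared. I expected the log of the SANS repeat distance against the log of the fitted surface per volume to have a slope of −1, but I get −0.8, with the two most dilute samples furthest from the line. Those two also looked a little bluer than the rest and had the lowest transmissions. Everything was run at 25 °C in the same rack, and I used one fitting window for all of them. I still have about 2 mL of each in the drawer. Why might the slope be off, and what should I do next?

A slope of −0.8 means the dilute samples have too little fitted surface for their repeat distance, relative to the concentrated ones. There are two likely causes:

- The fixed window may bias the areas, because the peak moves by more than a factor of two across the series. Start each Porod fit at the same multiple of the peak position, around three or four times, and check that Iq⁴ is flat after subtracting the background and allowing for roughness. The dilute samples have the weakest tails, so background errors hurt them most.
- The dilute samples may be near a phase boundary and have expelled oil or brine, which changes the volume fractions. Stand them at 25 °C for a day or two and look for a thin excess layer, and between crossed polarisers for lamellar phase. If they have separated, remake them with the cosurfactant retuned.

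Multiple scattering in the two dilute samples is also worth checking. Larger domains scatter much more strongly, which fits their low transmissions. Repeated scattering pushes intensity from the peak into the tail, usually inflating the fitted surface while barely moving the peak. That would steepen your slope, so it is unlikely to be the explanation by itself. The bluer colour is expected from larger domains and is not itself a fault.

Start with the data you have. Refit with scaled windows, then take the slope from the five concentrated samples alone. If it is near −1, the problem is confined to the dilute pair. Also plot repeat distance times surface per volume against concentration, which should be nearly flat and shows departures better than a log plot. Surfactant dissolved in the oil or brine should mostly move points along your line, since you use measured area.

If they still stray, rerun those two, plus one concentrated control, at two path lengths, such as 1 and 0.5 mm or thinner. Your 2 mL is plenty. If the curves differ after thickness normalisation, multiple scattering is contributing, and you can extrapolate the area to zero thickness. Without more neutron time, use SAXS, where multiple scattering is negligible, or report the slope from the five and flag the other two.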